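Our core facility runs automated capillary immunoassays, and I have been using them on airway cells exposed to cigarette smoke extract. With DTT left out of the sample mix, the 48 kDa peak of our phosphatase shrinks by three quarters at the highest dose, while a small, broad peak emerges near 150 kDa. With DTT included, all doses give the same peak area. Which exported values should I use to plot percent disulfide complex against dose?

None of those areas gives that percentage reliably. Your instrument detects protein through an antibody, just as a Western does. If oxidation conceals the epitope, monomer can reach its usual position and go unrecorded. Peak loss then overstates complexes, and the upper peak's share of total area has too small a denominator. DTT in the sample mix erases concealment and disulfide links together.

You need reduction to follow separation, so take a control, a middle dose and the top dose to diagonal slab gels.

1. Give the cells 100 mM N-ethylmaleimide for five minutes, then lyse them. Check on reduced aliquots that this blocker does not diminish detection and that phosphatase levels still match across doses.
2. Spike the lysates with ladder and electrophorese slowly, without reductant, in paired lanes. Transfer one of each pair to confirm that the signal loss also occurs on a membrane with the same antibody.
3. Slice out its partner and heat it at 65 °C for 15 minutes in 500 mM DTT. Vary the concentration in a pilot to establish that more DTT recovers no more signal.
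4. Set the slice horizontally on a fresh gel, add a reducing overlay, run, and immunoblot. The ladder outlines the diagonal, and peroxiredoxin 1 released from dimers should land beneath it.
5. Along the 48 kDa row, quantify the spot on the diagonal (D) and those originating from heavier material (C), using a common scale without saturation.
6. Plot 100 × C/(C + D). Any excess of the direct blot's percent monomer loss over this value roughly represents concealed monomer, provided the control protein was fully visible monomer.

Label the values as estimates, since bulky complexes may be lost at gel entry. Concealment is an inference from qualitative work on one protein, and this comparison tests it for yours. Your capillary curve can still be presented as reductant-reversible loss of monomer immunoreactivity.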